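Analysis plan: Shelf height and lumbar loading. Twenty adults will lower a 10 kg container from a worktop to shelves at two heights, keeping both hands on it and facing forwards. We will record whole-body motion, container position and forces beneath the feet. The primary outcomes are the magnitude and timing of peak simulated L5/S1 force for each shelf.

Primary outcomes will use hand loads measured by six-axis handle sensors, with container mass omitted. Mass-based estimates miss gradual weight transfer, tending to raise first-quarter and last-quarter peaks by up to about 25% and displace them towards pickup or placement.

We will extract those peaks separately and flag trials whose maximum vertical pelvis residual, the artificial balancing force, reaches 5% of peak net external force. Acceptable phase averages will not suffice, because they can obscure brief errors. As evidence across laboratories is inconsistent, analysts must also compare mass-based peaks with sensor-based ones.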